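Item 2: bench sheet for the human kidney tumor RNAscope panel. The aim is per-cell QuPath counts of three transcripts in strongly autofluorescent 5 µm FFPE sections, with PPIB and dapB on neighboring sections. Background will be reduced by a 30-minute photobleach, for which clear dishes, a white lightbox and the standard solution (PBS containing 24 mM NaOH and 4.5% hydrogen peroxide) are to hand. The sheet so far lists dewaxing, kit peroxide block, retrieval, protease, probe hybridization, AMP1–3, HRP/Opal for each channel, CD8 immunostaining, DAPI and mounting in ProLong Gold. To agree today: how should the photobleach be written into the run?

Suppose you bleach early, next to the kit peroxide block, and get dark backgrounds with a few crisp dots per cell. That would look like success, but damaged RNA would give the same picture. This solution is alkaline and strongly oxidizing, and FFPE transcripts are already fragmented. Protein epitopes may tolerate half an hour in it, while RNA risks losing the intact stretches that paired probes need. The kit's own peroxide step offers little reassurance, since it is brief and lacks the added alkali. A clean dapB would say nothing about this loss, and a weak PPIB could easily be blamed on fixation.

Now suppose you bleach at the end and see almost nothing. Low expression would be one explanation, but you would also have exposed the Opal dyes to a treatment meant to destroy fluorescence, possibly affecting each channel differently. So the bleach has to precede the first Opal.

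That leaves the gap between AMP3 and the first HRP reagent. By then the probes have found their targets and the DNA amplification trees are assembled, so nicks in the surrounding RNA should matter less. There is no detection enzyme to inactivate yet and no fluorophore to fade. Sparse dots could still be an artifact here, because the trees are held by base pairing and alkali could loosen them. This is the most defensible position, though chemistry alone cannot guarantee it preserves counts.

Write the 30-minute photobleach in after AMP3, followed by thorough rinses in wash buffer, then the first HRP/Opal step. Before committing the panel, run neighboring PPIB sections with and without that bleach, and compare dots per cell at identical settings in matched areas where the unbleached background allows counting. If counts hold and background falls, keep that order for the panel and its controls. If counts drop, remove the alkali and peroxide and bleach with light alone in cold, RNase-free PBS before hybridization, accepting that it will take considerably longer.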